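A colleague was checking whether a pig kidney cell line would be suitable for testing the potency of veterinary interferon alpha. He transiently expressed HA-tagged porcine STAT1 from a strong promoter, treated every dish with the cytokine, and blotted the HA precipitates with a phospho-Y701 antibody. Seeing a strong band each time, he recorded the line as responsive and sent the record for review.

These bands do not yet establish responsiveness. Overexpressed STAT1 can be phosphorylated without type I interferon signaling, so a defective line could pass. The effect varies unpredictably between systems and needs checking in these pig cells. Repeat the test on endogenous STAT1 in untransfected dishes, with and without interferon, and require a clear rise in the ratio of phosphorylated to total protein. If the HA construct must stay, include untreated and IFNAR1-knockout controls. Do not assume that they will be blank, or that any background reflects interferon induced by transfection.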